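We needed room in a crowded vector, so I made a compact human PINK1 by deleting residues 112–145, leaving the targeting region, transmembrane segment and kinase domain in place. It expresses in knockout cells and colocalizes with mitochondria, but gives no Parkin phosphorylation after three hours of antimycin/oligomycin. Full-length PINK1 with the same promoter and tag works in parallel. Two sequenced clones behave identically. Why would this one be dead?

You've most likely deleted a part PINK1 needs for activation. Residues 112 to 145 look like a linker, but contain most of the N-terminal extension, a helix starting at Ile111 that packs against the C-terminal extension and helps PINK1 engage TOM20. That interaction supports stabilization and activation after depolarization, and even point mutations there, such as C125G and Q126P, impair it. Targeting uses the upstream sequence, so colocalization can look normal.

1. Restore the whole segment. I wouldn't substitute a flexible linker, because the helix makes specific contacts.
2. The requirement may vary between systems, so confirm it by comparing both constructs with and without antimycin/oligomycin, blotting for PINK1 and phospho-Ser65 ubiquitin. Expect little phospho-ubiquitin and probably poor accumulation of the uncleaved mutant, though normal levels wouldn't mean it is active. Blue native PAGE can test for loss of the roughly 700 kDa PINK1-TOM complex.
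3. Find the space elsewhere, since this deletion saves only 102 bp. Replacing full-length EF1α with EFS saves about 900 bp, and a shorter polyadenylation signal, a smaller tag or a 2A peptide in place of an IRES can also help. Avoid trimming the PINK1 C terminus, which forms the other half of the same structure.

If nothing else can go, put full-length PINK1 on a second vector.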